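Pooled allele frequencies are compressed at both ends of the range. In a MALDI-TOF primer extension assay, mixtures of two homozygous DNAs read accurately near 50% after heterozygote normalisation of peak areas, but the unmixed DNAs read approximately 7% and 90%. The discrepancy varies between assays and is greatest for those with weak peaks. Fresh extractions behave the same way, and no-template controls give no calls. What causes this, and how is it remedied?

The likeliest cause is background being integrated as the absent allele's peak. It matters most when peaks are weak, and heterozygote normalisation cannot remove it.

1. If your software exports area uncertainties, as Sequenom's does, subtract each from its peak's area before calculating proportions, setting negatives to zero. This can tighten homozygotes while barely moving heterozygotes. The benefit varies, so compare clusters before and after.

2. Calibrate each assay using replicates of all three genotypes, since homozygotes may remain offset. Map their means to 0, 0.5 and 1 and interpolate, clamping at the ends. Verify with 5, 10, 50, 90 and 95% mixtures, checking that subtraction spares weak real peaks. Use these as a standard curve if bias remains.

3. Inspect homozygote spectra. Raised baseline confirms background, while a distinct peak suggests an adduct or misincorporation, needing better desalting or redesign. Check blank spectra too, since uncalled peaks still contribute area.

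4. Strengthen weak assays with more extension primer (if it is exhausted), more extension cycles or smaller multiplexes.

Below about 5% minor allele frequency, genotype individually, because calibration leaves the noise.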